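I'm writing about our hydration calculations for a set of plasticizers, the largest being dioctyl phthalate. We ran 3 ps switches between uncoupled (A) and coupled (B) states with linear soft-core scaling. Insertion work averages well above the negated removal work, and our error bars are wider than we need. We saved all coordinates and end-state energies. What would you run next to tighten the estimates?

That gap reflects dissipation, probably because water leaves the emerging solute too late. Extra repeats will not reduce it. I would rerun with enveloping distribution sampling, leaving soft-core Lennard-Jones and electrostatics enabled:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], where β = 1/kT.

First, use your saved energies to find the average μ and standard deviation σ of ΔU = U_B−U_A in each end state, checking that near-singular contacts don't control them. Let E follow (1−λ)μ_A + λμ_B, and take s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Because s is negative, coupling rises automatically when water is slow to leave, drawing ΔU back toward E.

Next, pilot linear λ ramps both ways, with the offset's contribution in the work. Compare (⟨W_forward⟩ + ⟨W_backward⟩)/2 with your existing value. Plots of nearest solute–water distance against λ should also agree better between directions.

Finally, run production nearer 10 ps, since 3 ps is short for solutes this large. Add E(1) to the A-to-B Bennett result, because the path finishes at U_B−E(1).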